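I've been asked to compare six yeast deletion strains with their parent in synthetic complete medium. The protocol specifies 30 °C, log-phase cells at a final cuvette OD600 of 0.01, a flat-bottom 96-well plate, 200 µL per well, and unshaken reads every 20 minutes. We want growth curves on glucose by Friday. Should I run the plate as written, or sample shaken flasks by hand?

With the plate, I'd be judging a whole settled population from the patch under the beam. That only works if one patch is like another. When founders lie far apart, each builds its own microcolony, and identical wells trace different curves because their colonies sit in different places. At 0.0005 I would expect that, however reassuring the founder count.

But the trouble needs wide gaps between founders, and this protocol starts twenty times denser. An OD600 of 0.01 in 200 µL is just the condition under which yeast settle into an even lawn, in synthetic medium as well as rich. Flasks would cost me a day of sampling to avoid patchiness that I have no reason to expect.

I'll take the plate, with our usual replicates, and leave the density and volume as written.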